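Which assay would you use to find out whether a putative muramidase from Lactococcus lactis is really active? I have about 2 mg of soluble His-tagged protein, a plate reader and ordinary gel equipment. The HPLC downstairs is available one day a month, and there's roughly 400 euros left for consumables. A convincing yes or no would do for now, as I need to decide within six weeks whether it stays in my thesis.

I'd use a turbidity reduction assay in the plate reader, with a catalytic mutant as the decisive control. Order the mutagenesis primers now, targeting the predicted catalytic glutamate.

- Suspend washed, autoclaved L. lactis cells (ideally exponential cells of the strain the gene came from) and, separately, Micrococcus luteus cells at an OD600 of about 0.6 to 0.8.
- Test 1, 10 and 50 µg/ml protein in 200 µl, using 25 mM buffers at pH 5, 6 and 7. Desalt first, since salt and imidazole can interfere.
- Read every five minutes for two hours at 30°C, shaking before each read, then again next morning.
- Include buffer alone and mutanolysin as a positive control, repeating the promising condition in triplicate with the mutant.

A dose-dependent fall that disappears with the mutant is a convincing yes. Purify both proteins without lysozyme, because carryover gives false positives.

If nothing clears, try SDS-boiled walls both with and without acid stripping, since secondary polymers hinder some hydrolases and are needed by others. Measure released reducing sugars, which can reveal cutting without lysis. A zymogram is a cheap way to link activity to your protein's size, but a blank may mean failed refolding or walls too cross-linked to clear, and binding alone can mimic clearing.

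Book the HPLC day now for overnight digests with and without enzyme. Proving muramidase rather than glucosaminidase specificity needs product identification, usually by mass spectrometry, and can wait. If everything is negative by week four with working controls, I'd drop it.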